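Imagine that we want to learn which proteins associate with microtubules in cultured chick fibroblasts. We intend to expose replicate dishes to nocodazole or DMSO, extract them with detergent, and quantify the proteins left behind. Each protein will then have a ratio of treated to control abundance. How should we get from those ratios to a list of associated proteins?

Write a protein's residual amount as M + E, where M is held by microtubules and E by everything else that survives extraction. The measured change is ΔM + ΔE. Removing microtubules makes ΔM negative for a binder, but its total falls only if gains elsewhere are smaller than that loss.

In U2OS residues, dynein, dynactin, BICD2 and LIS1 actually rise, probably by relocating to the nuclear envelope. This is known for one cell line and protocol, so in chick cells it is something to check for.

Blot equal cell equivalents of replicate residues for tubulin, DYNC1LI1 and a histone, using the histone for loading. If tubulin doesn't fall, re-titrate and check extraction. If dynein falls too, depletion detects it, though other proteins could still relocate. If dynein holds or rises, include unchanged candidates in the follow-up. To distinguish M from E, image candidates under both treatments, before and after extraction.

Is this sure to work? No. It is workable in U2OS cells, but unproven in these fibroblasts and not shown to beat alternatives. Start with it, accept depleted proteins seen on microtubules, and image the remaining suspects before excluding them.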